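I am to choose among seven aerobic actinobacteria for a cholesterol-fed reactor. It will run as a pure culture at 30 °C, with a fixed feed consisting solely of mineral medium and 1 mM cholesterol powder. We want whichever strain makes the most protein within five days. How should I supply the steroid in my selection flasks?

I will be ranking different organisms, and any one preparation could hold some back more than others. Gene-finding programs show this too, since long flanks around their training genes can hurt one and spare another. If I were asking which strains can use cholesterol at all, I would need no carrier, methyl-β-cyclodextrin and tyloxapol, because each strain–steroid pair has its own needs.

Some of these seven may well need a carrier. But the reactor will never supply one, so their failure on powder is exactly what I need to know.

I will use the reactor's own powder and medium, with steroid-free and uninoculated controls, rank net protein on day five, and confirm that the winner removes cholesterol.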